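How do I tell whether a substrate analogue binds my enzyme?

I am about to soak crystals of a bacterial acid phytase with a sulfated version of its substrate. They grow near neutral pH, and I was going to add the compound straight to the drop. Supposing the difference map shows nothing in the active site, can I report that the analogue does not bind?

No, because an empty site may only reflect the solution you used. E. coli AppA is inhibited by inositol hexakissulfate around a hundred times more strongly in glycine at pH 3.0 than in acetate at pH 5.5. Its pH 6.5 crystals show no inhibitor after a basic soak, probably for that reason, yet a redesigned pH 3.0 soak gives the complex.

Find out whether your pair behaves similarly. Measure IC50 at the growth pH and at a lower one, with and without your crystallization salt, keeping substrate fixed and ionic strength matched across pH. For a competitive inhibitor, convert with Ki = IC50/(1 + [S]/Km), using each pH's own Km. Adding compound to the drop is fine when inhibition there is already strong.

Failing that, make a fresh solution with concentrated buffer, nearly saturating ligand and only essential salts. Soak and cryoprotect at the pH that gives the strongest inhibition while preserving diffraction, and base your report on the omit map from those crystals.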